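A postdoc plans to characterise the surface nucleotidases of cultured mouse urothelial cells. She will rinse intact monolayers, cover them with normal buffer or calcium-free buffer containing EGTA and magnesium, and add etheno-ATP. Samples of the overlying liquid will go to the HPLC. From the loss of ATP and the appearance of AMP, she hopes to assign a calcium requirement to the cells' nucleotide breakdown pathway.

This design measures the ATP step, but it needs wells started with ADP before it can speak for the next one. The reason comes from the soluble enzymes shed at the lamina propria of distended mouse bladders. There, calcium-free buffer with EGTA and Mg²⁺ quickens ATP removal while holding back ADP removal, and nearly normal AMP formation from ATP disguises the inhibition. Not every laboratory sees this, and enzymes anchored in a membrane may behave differently, so she should test her cells without presuming a direction.

She should use three independent cultures, with four matched wells from each. All wells should begin in Krebs-bicarbonate containing 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺. The enzymes are attached to the cells, so rinsing replaces the filter exchange used for soluble material. Two wells get two rinses in calcium-free buffer with 1.2 mM Mg²⁺ and 5 mM EGTA. The other two get the same rinses in normal buffer, in case handling removes activity. Both solutions must be at pH 7.4, and the final volumes must match.

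For each buffer, she should add 2 µM etheno-ATP to one well and 2 µM etheno-ADP to its partner. She should hold the plate at 37°C, withdraw samples at 0, 10 and 60 minutes, and measure the substrates with all their products. Calcium removal can loosen monolayers, so she should also confirm that the cells stay attached.

The decisive comparison is the loss of each supplied substrate between buffers. If normal wells use hardly any ADP, she needs more cells per volume before drawing a conclusion about it. Quicker ATP loss alongside slower ADP loss would mean allowing for ADP accumulation in later calcium-free work. With any other result, she should follow the responses her cells give. I would approve the experiment with the number of wells doubled to include ADP.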